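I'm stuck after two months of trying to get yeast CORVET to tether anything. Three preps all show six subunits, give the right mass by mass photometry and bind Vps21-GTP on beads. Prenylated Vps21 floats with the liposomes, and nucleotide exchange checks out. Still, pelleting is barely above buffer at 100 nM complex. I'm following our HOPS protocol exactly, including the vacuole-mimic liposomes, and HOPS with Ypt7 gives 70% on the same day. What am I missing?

My best bet is too little PI3P in the liposomes. Your controls make bad protein unlikely, but HOPS is a forgiving positive control for membranes: it tethers well with just Ypt7, whereas CORVET also depends on PI3P and lipid packing defects. In order, I'd consider these causes:

1. The membrane is short of PI3P or too tightly packed. HOPS recipes usually have 1 to 2 mol% PI3P, while CORVET needs about 10, though the exact level may vary with conditions. Check yours for palmitoyl-oleoyl chains too. Use dilinoleoyl (18:2) PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, plus 18% soy PI, 10% long-chain PI3P, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE. Don't simplify to PC/PE, which can fail even with high PI3P. Use fresh stocks, since 18:2 chains oxidise and PI3P can incorporate poorly from plain chloroform. A little methanol and water helps dissolve it.

2. The HOPS concentrations are too low for CORVET. On the right lipids 100 nM should do, but otherwise titrate 50, 150 and 400 nM complex, and try doubling the Vps21 density. Beads present so much Rab that even weak binding looks convincing.

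3. The buffer is weakening the interaction. Count the salt carried in with the complex, aim for 100 to 150 mM final, and keep 1 to 2 mM free magnesium so that Vps21 holds its GTP.

For the next run, compare your current mix with the 18:2 mix, each at 2% and 10% PI3P with PC adjusted to compensate, at 100 and 300 nM CORVET for 20 to 30 minutes at room temperature. Include no-Rab and GDP controls on the new mix, because loosely packed membranes can raise background. That separates lipid background, PI3P and concentration in one afternoon.

If everything stays flat, float the liposomes and blot for CORVET. No recruitment points back to Rab density or buffer. Good recruitment means either that it binds without bridging or that the clusters are too small for your spin, and a quick look under the fluorescence microscope will distinguish those. As a last check, test the complex on isolated endosomes, which would show whether it can tether at all. I wouldn't make a fourth prep before trying the lipids.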